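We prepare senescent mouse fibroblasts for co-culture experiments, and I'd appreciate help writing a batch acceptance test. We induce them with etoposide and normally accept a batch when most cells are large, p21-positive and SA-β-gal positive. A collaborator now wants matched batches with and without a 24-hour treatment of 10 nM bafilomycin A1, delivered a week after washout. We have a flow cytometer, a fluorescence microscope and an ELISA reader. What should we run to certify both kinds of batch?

Drop the SA-β-gal requirement for both kinds of batch. A day of bafilomycin can leave the stain almost negative a week later, probably through lasting lysosomal disruption, while cells remain large and rich in p21. Your present rule could therefore reject perfectly usable material. I would certify the batches as follows.

1. Reserve dishes from both preparations and from untreated fibroblasts. Sample and count them before bafilomycin, at washout and on the delivery day.
2. Give imaging wells EdU for 24 hours, then stain for EdU, p21 and cell outlines. Set the size and p21 cutoffs at the untreated 95th percentiles. Base acceptance on the proportion of cells that exceed both cutoffs and have no EdU.
3. Harvest adherent cells, fix them in 70% ethanol, and add propidium iodide and RNase. Collect at least 10,000 events on a logarithmic DNA axis, removing doublets without losing the giant cells.
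4. Align the histograms on the untreated G1 peak and use one set of 2C, 4C, 8C and 16C gates. Divide cells above 4C by all intact singlets, then multiply by the dish count. Report both values, because slower diploid regrowth can raise the percentage by itself. Fibroblasts often arrest without becoming polyploid, so low ploidy should not fail a batch.
5. Measure secretion per cell as supporting evidence. Mice lack IL-8, so consider CXCL1 alongside VEGF. Check viability too, since inflammatory signals can accompany cell death.
6. Keep a dish from each batch to watch for renewed growth before you promise stable arrest.

The interference is documented mainly in one human cancer line at one dose, so try this test on a pilot batch first. Run SA-β-gal alongside it for information. The two scores should be broadly similar after etoposide alone. If bafilomycin removes the blue color while the other features hold, note probable assay interference on the certificate and accept the batch.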